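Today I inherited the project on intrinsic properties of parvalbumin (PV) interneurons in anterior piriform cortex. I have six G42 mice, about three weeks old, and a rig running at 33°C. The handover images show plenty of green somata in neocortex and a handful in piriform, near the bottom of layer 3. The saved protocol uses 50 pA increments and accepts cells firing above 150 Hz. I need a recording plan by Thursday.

That handful of deep somata is what bothers me. Such sparse labeling can mean a different cell type, and piriform G42 cells are not fast-spiking. I should expect roughly 450 MΩ, 1 ms spikes and adapting trains peaking near 70 Hz. The 150 Hz criterion would reject healthy cells, while merely loosening it would let me misreport them as typical PV cells.

I'll drop that criterion and use 5–10 pA increments, since 10 pA × 450 MΩ already gives 4.5 mV. Each day I'll also patch a green neocortical cell in the same slice, sampling at 50 kHz, to check that my preparation supports fast spiking.

The actual question needs PV-Cre reporter mice, so I'll request those now. I'll compare density and depth between lines, z-score their passive and firing properties, and apply Ward's clustering. A separate G42 cluster cannot stand for the PV class.

My expected values rest on limited juvenile data, and PV expression in these green cells is unsettled, so I'll stain for it.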